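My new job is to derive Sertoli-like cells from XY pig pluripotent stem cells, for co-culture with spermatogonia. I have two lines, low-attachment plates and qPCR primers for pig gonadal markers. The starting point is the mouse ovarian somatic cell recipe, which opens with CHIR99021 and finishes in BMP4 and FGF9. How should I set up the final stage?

I'd be inheriting early steps designed for a different destination. Whatever launches a lineage may also tilt its later choices, even once withdrawn. In mouse, this recipe yields ovarian cells from XY lines, perhaps because the WNT stimulus from CHIR99021 lingers. Pig cells might do likewise, leaving my spermatogonia with the wrong partners.

I'll start from what works in mouse: 20 μM IWR1 on day 4 to block WNT, with 20 ng/mL BMP4, 2 ng/mL FGF9 and preferably 10% KnockOut Serum Replacement. Embryology would tempt me to omit BMP4, but mouse Sertoli-like cells form with it there. Pig dose and timing are open questions, so I'll titrate IWR1, including zero and 20 μM, and sample from day 8 onwards. I'll begin co-cultures only if treatment raises AMH and lowers FOXL2.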